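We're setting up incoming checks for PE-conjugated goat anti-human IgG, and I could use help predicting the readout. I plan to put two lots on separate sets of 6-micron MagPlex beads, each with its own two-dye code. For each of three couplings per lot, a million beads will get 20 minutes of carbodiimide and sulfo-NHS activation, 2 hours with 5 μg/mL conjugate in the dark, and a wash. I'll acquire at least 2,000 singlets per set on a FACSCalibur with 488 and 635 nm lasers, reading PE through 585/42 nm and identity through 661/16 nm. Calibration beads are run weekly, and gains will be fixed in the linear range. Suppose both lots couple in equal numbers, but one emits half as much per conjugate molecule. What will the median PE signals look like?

Your 585/42 detector counts whatever light a bead emits at about 564–606 nm as it crosses the 488 nm beam. That comprises PE emission plus background from the bead and instrument. With no conjugate attached, you would see a low baseline from autofluorescence and noise.

Because each lot has its own bead code, the internal dyes could in principle make one look brighter. However, those dyes are excited efficiently by the red laser and emit in the red and far red, well beyond your PE window, and the beads are designed for use with a PE reporter. Direct coupling at 5 μg/mL should give a signal far above any difference between codes. As a rough illustration, true signals of 1,000 and 500 with a background of 10 would give a ratio of 1.98. To erase the difference, the dimmer set would need extra background equal to its entire PE signal, which is implausible. Absorption of PE light by the magnetic material should be similar in both sets and largely cancel.

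Your single identity channel also reads only one dimension of a two-dye code, so some codes could overlap if pooled. That has no effect on sets run in separate tubes, and if you mix them you need only choose codes that separate at 661 nm.

With equal numbers of conjugate molecules per bead and linear detection, expect the dimmer lot's median PE signal to be about half that of the brighter lot, consistently across the three couplings. The raw ratio may sit slightly above 0.5 because of background, and subtracting the median of uncoupled beads of each code should bring it close to 0.5. The identity signals should remain at their usual positions, and the check should work as planned.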